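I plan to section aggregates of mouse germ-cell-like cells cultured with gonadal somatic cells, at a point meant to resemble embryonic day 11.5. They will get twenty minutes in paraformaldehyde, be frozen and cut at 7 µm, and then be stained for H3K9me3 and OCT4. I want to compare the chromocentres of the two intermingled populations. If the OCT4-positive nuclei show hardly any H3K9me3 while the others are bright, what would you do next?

Most people would blame poor antibody penetration into an aggregate, but staining 7 µm sections removes that obstacle.

What remains is an absence in one population, vouched for by signal in another. Sharing a slide guarantees equal treatment, yet different nuclei may respond unequally to it, and a mark that is still present may go unseen.

The embryonic cells that you are modelling do exactly this in routinely fixed sections, possibly through a change in epitope availability. Your cultured cells may or may not share the behaviour. If they do, you would credit them with wiping out heterochromatin that they still have.

In the embryo, the signal is preserved by fixing further, so test that before turning to antigen retrieval. Wash spare sections in PBS, give half of them 30 minutes at 37 °C in 4% paraformaldehyde, and stain all of them together. Under identical imaging settings, a preparation artefact should show up as foci returning in the treated half. Then dissociate fresh aggregates for drying-down nuclear spreads, and accept a loss only if both methods find one.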